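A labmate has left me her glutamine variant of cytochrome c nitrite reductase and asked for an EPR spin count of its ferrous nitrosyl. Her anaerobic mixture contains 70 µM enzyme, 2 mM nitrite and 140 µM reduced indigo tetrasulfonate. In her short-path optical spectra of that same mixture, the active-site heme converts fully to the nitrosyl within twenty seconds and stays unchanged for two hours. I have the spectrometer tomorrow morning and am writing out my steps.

A rushed spin count would come out too low if I saturated the nitrosyl signal, and a sloping baseline could skew the double integral either way. Those are the errors I need to guard against tomorrow.

I did wonder about using a variant with only two equivalents of dye. When a nitrosyl forms slowly and keeps losing NO after the reductant is gone, it takes a large dose of NO donor and a long incubation to fill the sites. Her spectra rule that out here. At the actual EPR concentrations, conversion is complete in seconds and lasts far longer than I need to load a tube.

I will therefore make her mixture unchanged and freeze it anaerobically after about a minute. I will measure near 100 K so that the other hemes do not contribute, and run a power series to find a nonsaturating setting. After correcting the baselines, I will compare double integrals with Cu-EDTA in a matched tube. Dividing the resulting spin concentration by 70 µM gives her the occupancy.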